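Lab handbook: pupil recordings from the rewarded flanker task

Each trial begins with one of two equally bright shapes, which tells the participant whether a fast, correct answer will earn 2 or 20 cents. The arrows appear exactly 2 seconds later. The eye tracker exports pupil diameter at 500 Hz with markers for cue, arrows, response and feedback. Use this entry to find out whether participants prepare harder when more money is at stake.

Measure how fast the pupil is dilating from about 700 ms before the arrows to 300 ms after them. People seem to mobilise effort at the last moment, and the pupil follows slowly. Mean diameter against a pre-cue baseline can therefore show no reward effect while dilation rates clearly differ.

1. Keep payment tied to performance. Money given regardless offers little reason to prepare, so expect a much weaker effect.
2. Clean out blinks, align trials to the arrows, and average over all conditions. Fix the window's start where this trace begins its final rise. Doing so before comparing rewards keeps the result from steering your choice.
3. End at +300 ms, because cognitive responses to the arrows need roughly 400 ms to emerge. Use +200 ms if the arrows could trigger a light reflex.
4. For each participant's average in each condition, compute slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², with diameter p and time t in seconds. No baseline is needed, since subtracting a constant leaves a slope unchanged.
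5. Compare slopes within participants. A steeper rise for 20 cents suggests more preparation.
6. Confirm that the rise is roughly straight and that modest window shifts preserve the effect's direction. The suggested timing rests on limited evidence.
7. Re-baseline to the 500 ms before the arrows. A difference in the first 200 ms after onset is too early for them to have caused, although it reflects the same ramp and is not independent confirmation.
8. Check whether steeper slopes accompany faster answers and whether size differences fade before feedback. Both favour an effort interpretation, without fully excluding reward-related arousal.
9. Report mean diameter as a secondary outcome, since it can be informative with simpler tasks or variable delays.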